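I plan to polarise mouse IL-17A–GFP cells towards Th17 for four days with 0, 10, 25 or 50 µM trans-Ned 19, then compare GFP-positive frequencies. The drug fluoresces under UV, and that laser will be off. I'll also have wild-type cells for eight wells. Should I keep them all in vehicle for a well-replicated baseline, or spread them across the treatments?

Your treatment is itself a source of signal, and its amount differs between groups. Anything inside a measurement window is counted, so unequal backgrounds turn into apparent biological differences. In NMR of fecal extracts, a broad hump, probably from leftover large molecules, gets added to the metabolite peaks above it and can make similar groups look different.

Your hump is the drug. You wouldn't guess it from its excitation peak, but trans-Ned 19 can contribute to the GFP channel with UV off. Against a vehicle gate, negative cells would then score as IL-17A producers, reproducibly and increasingly with dose. The size has to be measured on your instrument.

So spread the wild-type cells, two wells per condition, matching the reporters' activation, exposure, washes and acquisition settings. Put a cutoff at the 99.5th percentile for each concentration, and use it only on reporter cells given that concentration. If you also report intensity, subtract the corresponding wild-type median on a linear scale.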